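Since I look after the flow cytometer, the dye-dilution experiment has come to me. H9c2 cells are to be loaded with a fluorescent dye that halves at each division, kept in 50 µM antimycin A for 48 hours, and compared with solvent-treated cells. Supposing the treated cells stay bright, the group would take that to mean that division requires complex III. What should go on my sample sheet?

It needs a column for drug lot. At this dose and duration, some antimycin A lots arrest H9c2 cells and others let them keep dividing. Collecting more events or repeating the run from one vial would only describe that vial more precisely, without tying the arrest to complex III. I'll label one pool of cells and split it between DMSO and three lots from different suppliers, all in the same serum batch. I'll acquire them in one session and show the group a separate histogram for every lot before we discuss the target.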